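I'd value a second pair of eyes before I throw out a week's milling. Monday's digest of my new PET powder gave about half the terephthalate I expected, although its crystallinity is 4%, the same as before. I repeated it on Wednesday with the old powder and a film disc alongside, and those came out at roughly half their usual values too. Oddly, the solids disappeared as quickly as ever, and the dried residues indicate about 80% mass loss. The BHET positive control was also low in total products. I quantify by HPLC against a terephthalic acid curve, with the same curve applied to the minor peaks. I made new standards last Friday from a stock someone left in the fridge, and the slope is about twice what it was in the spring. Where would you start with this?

Keep the powder and start with Friday's standards. A doubled slope halves every calculated concentration, which explains all the low results, including BHET, while the mass loss shows digestion is fine. The fridge stock is probably about twice as concentrated as you assumed.

- Recalculate this week's runs with the spring slope, or compare raw peak areas. They should look normal.
- Weigh a fresh stock, say 16.6 mg terephthalic acid in 10 mL DMSO for 10 mM, and run it beside Friday's standards. If the spring slope returns, discard the fridge stock and requantify.
- If fresh standards also read double, check the dilution scheme, injection volume, wavelength and units, and that samples and standards use the same method.

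There's no need to repeat the digests, but do correct anything else quantified since Friday.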